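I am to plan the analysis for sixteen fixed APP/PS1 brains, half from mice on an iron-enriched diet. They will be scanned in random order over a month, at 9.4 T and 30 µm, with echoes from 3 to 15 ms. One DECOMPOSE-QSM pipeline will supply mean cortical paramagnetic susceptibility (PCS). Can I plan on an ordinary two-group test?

Scanner drift comes to mind first, but random ordering keeps it from systematically favouring either diet.

I am also comparing a fitted component in tissue whose sources are about as small as the voxels. Such a split can depend on how well those sources are resolved. In this kind of cortex, 90 µm voxels give higher PCS and lower diamagnetic magnitude than 30 µm voxels, probably through plaque dilution and poorly sampled fields. That could pass for dietary iron.

To manufacture a group difference that way, though, one group has to be imaged more coarsely. All sixteen of mine are at 30 µm and share a pipeline, which is the condition for a fair comparison. I'll take one cortical mean per animal, excluding vessels and artifacts as usual, run Welch's t-test on eight against eight, and report the PCS difference with its confidence interval.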